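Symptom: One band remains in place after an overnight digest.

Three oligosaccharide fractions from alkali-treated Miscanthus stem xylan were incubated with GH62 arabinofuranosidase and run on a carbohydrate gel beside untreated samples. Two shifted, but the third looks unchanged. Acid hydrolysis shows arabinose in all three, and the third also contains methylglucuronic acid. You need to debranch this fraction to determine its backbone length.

Likely cause: The arabinose may sit on the xylose next to the one carrying the acid. An adjacent glucuronic acid or arabinose can protect an otherwise suitable linkage from GH62. Raising the dose or extending the incubation may achieve nothing, but GH51 can still release such an arabinose.

Remedy:

1. Write down the possible arrangements, noting the linkage of each branch, whether it is capped and what the xyloses on either side carry. Expect GH62 to shift those with isolated, uncapped arabinose and to leave crowded ones in place.
2. Set up fresh aliquots with GH62, with GH51 and with buffer only. This is the decisive comparison. Verify both enzymes on a substrate with isolated arabinose.
3. Score movement against the buffer lane, because the position of a branched sugar does not give its size. A shift with GH51 only points to crowding. A shift with both points to isolated arabinose and a fault in the original reaction.
4. If both lanes are unchanged, consider a cap, since you know arabinose is present. Apply a GH3 xylosidase known to remove xylose caps, then repeat. A negative result is inconclusive because neighbours might obstruct GH3 as well.
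5. Once the arabinose is off, try GH115 glucuronidase on the acid. Use this order because GH115 can also fail when the two decorations are adjacent.
6. Confirm that the final product runs with the expected linear standard on your gel. Submit the starting fraction for NMR or tandem mass spectrometry, since resistance proves neither position nor linkage.

Caution: Support for this diagnosis is narrow, and laboratories have not all seen the same behaviour. Test your preparations on known fragments with spaced and adjacent branches. Do not assume that the pattern extends to intact xylan, doubly substituted xyloses, or acetylated or feruloylated samples.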